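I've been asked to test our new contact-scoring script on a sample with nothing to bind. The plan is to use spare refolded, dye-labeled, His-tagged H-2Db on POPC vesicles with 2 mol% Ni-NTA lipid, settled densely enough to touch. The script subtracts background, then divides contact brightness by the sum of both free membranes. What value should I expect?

Two overlapping membranes look twice as bright, but dividing by the sum already deals with that.

The weaker link is a blank chosen because nobody lists it as binding itself. Attractions too slight to notice in solution can matter between membranes, probably because the molecules are held close and aligned.

My blank puts H-2Db on both sides of every contact. Any self-binding will push the score above 1, and I might "correct" a sound script until it undercounts real enrichment.

I should therefore be ready for a value above 1. Refolded, labeled class I peptide-MHC can stick these vesicles together and concentrate at the join. That is an observed property, which CD2 and CD58 individually lack, and I can't predict its size for our batch. I'll test the script on CD58 alone and on a lipid dye, both of which should give about 1. Then I'll measure H-2Db alone in three preparations, at our working load, and record that as its own baseline.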